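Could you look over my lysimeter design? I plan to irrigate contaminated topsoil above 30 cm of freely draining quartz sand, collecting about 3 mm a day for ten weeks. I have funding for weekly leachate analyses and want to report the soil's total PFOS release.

Your leachate could seriously understate release, because thick, drained sand retains PFOS and the main breakthrough takes months to start.

First, drip identical, leachate-strength PFOS solutions through small outlets with and without the bed, unsaturated, at 3 mm daily. Compare the extra drainage needed for breakthrough with your 210 mm total. If it is a sizeable fraction, try a thinner bed or none. That may not help, so pilot it with your soil, watching for escaping fines and altered wetness. Finally, extract whatever sand you use and enter its PFOS in the mass balance beside soil and leachate.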